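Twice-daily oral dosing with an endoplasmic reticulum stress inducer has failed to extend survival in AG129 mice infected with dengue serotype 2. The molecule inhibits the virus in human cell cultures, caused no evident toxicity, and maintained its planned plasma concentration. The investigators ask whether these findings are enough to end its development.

Model the observed benefit as A + I × S, where A is interferon-independent activity, I is interferon-dependent activity, and S indicates working type I and II receptors. AG129 mice have S = 0, so their outcome says nothing about I, which a stress mechanism does not exclude.

Before deciding, therefore, test matched, nontoxic concentrations in infected AG129 and wild-type macrophages. Within each, compute log10(vehicle titer / treated titer), then test whether those reductions differ. Inhibition confined to wild-type cells makes the mouse failure inconclusive. Because strain backgrounds also differ, confirm interferon's role by receptor blockade.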